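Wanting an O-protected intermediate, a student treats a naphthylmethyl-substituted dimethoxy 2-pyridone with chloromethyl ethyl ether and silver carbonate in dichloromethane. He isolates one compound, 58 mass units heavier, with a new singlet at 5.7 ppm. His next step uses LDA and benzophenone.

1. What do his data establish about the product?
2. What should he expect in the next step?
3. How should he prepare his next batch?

1. Such data arise whether ethoxymethyl attaches to oxygen or nitrogen. Here nitrogen is likelier, because this reagent can invert silver's normal preference. A methylene carbon at 71–78 ppm, instead of about 91, would support that assignment.
2. He may see the normal wine-purple colour but obtain no alcohol, since an N-protected anion can form without adding.
3. He should omit silver and use DIPEA in DMF, as less polar solvents favour nitrogen. An O:N ratio around 4:1 is a thinly supported expectation, so he should check by NMR before separating the isomers.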